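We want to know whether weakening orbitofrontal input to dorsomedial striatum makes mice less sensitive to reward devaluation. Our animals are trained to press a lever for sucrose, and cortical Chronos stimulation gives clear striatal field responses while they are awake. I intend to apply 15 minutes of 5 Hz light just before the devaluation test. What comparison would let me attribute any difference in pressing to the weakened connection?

Low-frequency stimulation depresses some pathways in awake mice and leaves others practically untouched, whatever it does in slices. Yours is likely to stay near control levels after either 5 Hz or theta-burst. Unchanged pressing would then tell you nothing about the connection's role. Five minutes of 60 Hz is the better candidate for strong depression, although the evidence is narrow and findings differ across labs.

Verify the weakening first. Give separate groups 5 Hz, 60 Hz or only test pulses, with half an hour of recording before and after. Normalize each minute as 100 × amplitude / mean baseline amplitude and average electrodes per animal. Take the stimulated change minus the control change, and adopt a protocol only if its confidence interval supports a useful reduction.

Then compare devaluation between that protocol and test-pulse controls, confirming that depression lasts through testing. Measure movement too, because slowing after 60 Hz could itself reduce pressing. Describe the manipulation as a reduced evoked response, since cortical excitability may contribute.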